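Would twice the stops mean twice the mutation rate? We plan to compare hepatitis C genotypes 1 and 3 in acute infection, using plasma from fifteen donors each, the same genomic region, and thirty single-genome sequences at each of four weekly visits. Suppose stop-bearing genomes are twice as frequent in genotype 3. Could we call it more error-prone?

A variant's frequency among related genomes reflects both how often it arises and how often it is handed down. One well-propagated mutation can therefore resemble many new ones.

That applies even to stops, which can persist in hepatitis C, probably because intact genomes in the same cell supply what they lack. A single such lineage in one donor could produce your whole difference with no change in fidelity.

Recount before concluding anything. Screen for APOBEC3-type G-to-A editing at tryptophan codons, and treat any affected targets separately, merging their repeats only where descent is supported. Elsewhere, pool each donor's visits and count an identical stop once per founder lineage, since coincidence among 120 genomes is negligible. Calculate three times the event count divided by the possible stop-creating substitutions in all genomes, and compare genotypes using exact intervals. With around ten events, expect roughly twofold uncertainty in each rate.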